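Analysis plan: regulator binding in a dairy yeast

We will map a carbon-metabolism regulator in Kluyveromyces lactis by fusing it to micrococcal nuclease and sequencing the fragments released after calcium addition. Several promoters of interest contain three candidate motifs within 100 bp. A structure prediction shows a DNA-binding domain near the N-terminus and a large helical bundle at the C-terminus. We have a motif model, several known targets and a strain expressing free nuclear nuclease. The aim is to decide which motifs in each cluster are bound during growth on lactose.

Cut positions reflect where the tagged terminus sits and how freely it moves, apparently more than they reflect linker length. We will therefore not shorten the linker to gain resolution. Doing so can leave a profile as broad as before or eliminate cleavage, and the helical bundle could hold our C-terminus away from DNA.

1. **Constructs.** We will retain the full linker of about 33 residues, including triple FLAG and cloning residues, with MNase residues 83–231. Because the two ends differ so much, we will tag each in a separate strain.
2. **Activity.** Before making any derivative, we will examine genomic DNA with and without calcium. An abundant factor should produce a smear by about 2.5 minutes, when free nuclease has done little. Healthy growth and full-length protein will not count as evidence of cutting.
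3. **Timing.** We will collect samples over 10–60 seconds and select the best signal over background at known targets. We expect 30–40 seconds if the regulator is abundant. Digestion for minutes would add background and weak-motif sites.
4. **Signal.** At each base, corrected signal will equal fusion ends × G/N minus control ends × G/M, where G is genome size and N and M are the respective mapped fragment totals.
5. **Reference profile.** For each fusion, we will average this signal over strong, isolated motifs in a common orientation. We will take forward the fusion whose pattern best separates our clustered motifs.
6. **Assignment.** We will compare clusters with that profile and mutate motifs individually. Three peaks will not be taken to mean three bound sites, since one site can generate them all.

The linker guidance comes from a few Saccharomyces factors, with length and composition confounded and intermediate lengths untested. We regard 33 residues as a default, and will adopt a shorter tether only if it performs better in a direct comparison.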